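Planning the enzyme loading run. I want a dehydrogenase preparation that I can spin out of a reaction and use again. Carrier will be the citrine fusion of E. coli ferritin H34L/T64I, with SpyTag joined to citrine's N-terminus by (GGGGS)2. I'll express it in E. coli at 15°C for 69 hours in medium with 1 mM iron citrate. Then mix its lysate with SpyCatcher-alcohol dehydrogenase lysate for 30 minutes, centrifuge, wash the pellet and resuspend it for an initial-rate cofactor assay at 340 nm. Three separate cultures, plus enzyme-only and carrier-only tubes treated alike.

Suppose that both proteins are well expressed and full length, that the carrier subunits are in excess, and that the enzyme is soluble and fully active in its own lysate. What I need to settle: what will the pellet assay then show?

Your pellet depends on the carrier forming something larger than single ferritin cages, which would stay in suspension in an ordinary spin. Citrine's weak dimerisation, multiplied over 24 subunits per cage, provides the links for that. Could SpyTag interfere? It would have to disrupt either cage formation or most citrine contacts. It is a short peptide on a flexible linker, separated from ferritin by the whole fluorescent protein, so that seems unlikely. It may shift the soluble fraction somewhat, which would lower your yield.

Some tags will also be buried within aggregates, and bound enzyme may suffer from crowding or slow substrate access. With carrier in excess and rapid covalent SpyCatcher coupling, these effects should reduce recovery without abolishing it.

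I expect a yellow pellet with clear substrate-dependent activity at 340 nm, well above both the enzyme-only and carrier-only pellets, although probably below the full input activity. Use uncleared carrier lysate, since a clarifying spin would discard the aggregates, and keep the suspension dilute and mixed so that settling doesn't distort the slope. Assaying the supernatant and wash will give you the captured fraction, and another spin and assay will show how much survives reuse.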